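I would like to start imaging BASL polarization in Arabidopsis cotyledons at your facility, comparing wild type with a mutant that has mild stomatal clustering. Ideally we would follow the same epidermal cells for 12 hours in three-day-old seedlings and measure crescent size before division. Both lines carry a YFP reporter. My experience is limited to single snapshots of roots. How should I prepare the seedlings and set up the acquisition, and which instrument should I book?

Book an inverted spinning disk with a motorized stage to limit bleaching. A point scanner at low power also works.

Stratify seeds for two days and germinate on half-strength MS. Mount intact seedlings in a chambered coverglass, abaxial cotyledon surface against the glass, under a half-strength MS agar slab. Keep it humid and allow 30 minutes to settle.

Start with 40x, minimal 514 nm excitation and 1 µm steps every 20 to 30 minutes, adding spare depth for growth. Image both genotypes together at identical settings. Dilute propidium iodide outlines cells, although a red membrane marker is gentler overnight.

Measure crescent length relative to cell perimeter in the last frame before division. Run one pilot night first, and if divisions stop, reduce the laser power and check for compression.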